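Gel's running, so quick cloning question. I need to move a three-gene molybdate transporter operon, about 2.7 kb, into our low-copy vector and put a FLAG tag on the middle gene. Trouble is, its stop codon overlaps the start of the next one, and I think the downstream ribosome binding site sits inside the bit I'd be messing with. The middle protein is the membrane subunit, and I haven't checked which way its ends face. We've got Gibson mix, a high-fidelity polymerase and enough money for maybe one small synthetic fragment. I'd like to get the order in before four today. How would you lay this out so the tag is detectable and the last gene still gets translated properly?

I'd tag the C terminus and give the last gene its own copy of the ribosome binding site. Assuming this is modABC, ModB's C terminus should be cytoplasmic, and either side works for a Western. Spend ten minutes on DeepTMHMM and an AlphaFold model to check that the end isn't buried against ModC.

Order one fragment of about 300 bp containing, in order:

- Start with 30 bp of Gibson overlap within modB.
- Recode the last 12 or so codons synonymously and drop the stop, removing the internal ribosome binding site and old start while avoiding a repeat.
- Add a short glycine-serine linker, FLAG and a stop. Use 3xFLAG for better sensitivity at low copy.
- Restore the native 30 bases preceding the modC start, keeping the spacing exact.
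- Finish with the start of modC, giving at least 30 bp of overlap.

Order primers today too, for both flanking pieces and the vector. Assemble all four at 50 °C for an hour, with a three- to fivefold excess of the small fragment.

Build the untagged operon alongside and compare complementation, since separating the genes may weaken translational coupling. If the tagged version fails, try a stronger ribosome binding site or longer linker. For the blot, warm samples at 37 °C, because boiling aggregates membrane proteins.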